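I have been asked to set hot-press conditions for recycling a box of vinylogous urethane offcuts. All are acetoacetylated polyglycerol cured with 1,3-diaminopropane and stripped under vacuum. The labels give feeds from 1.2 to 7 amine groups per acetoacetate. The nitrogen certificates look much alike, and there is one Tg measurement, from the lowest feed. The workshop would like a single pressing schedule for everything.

A single schedule assumes these are all the same network. With a long diamine I would expect that, because stripping turns pendant amines into bridges and Tg plateaus. But this spacer has three atoms, and adding three gives a six-membered ring. A singly attached molecule can apparently close onto its own enamine as an aminal, which stays through stripping and crosslinks nothing.

So my one Tg is probably near the peak, and the high-feed offcuts may soften well below it. The certificates do not reassure me, since rings hold nitrogen too.

First I will sort by original feed and measure Tg, transition width and swelling for each group. The aminal explanation is only probable, so I want direct evidence about crosslinking.

Pressing also needs bond exchange, which may be lost at very high feed. I will use fast scanning calorimetry, cooling at 0.005–0.1 K/s and heating at 50–1000 K/s, to look for a second endotherm above Tg. Then I will press a test piece from each group and pool only those that behave alike. For future batches, I will recommend 1.0–1.2 amines per acetoacetate.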